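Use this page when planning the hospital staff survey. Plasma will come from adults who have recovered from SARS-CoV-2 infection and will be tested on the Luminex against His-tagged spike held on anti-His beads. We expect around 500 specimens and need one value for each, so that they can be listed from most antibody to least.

1. Rank by signal and skip EC50 fitting. EC50 agrees weakly or not at all with independent quantitative testing, probably because it ignores large differences in plateau height.
2. Dilute plasma 1/100. This workable dilution ranks specimens well even near the plateau.
3. Add antigen-free beads to every well, because they measure nonspecific binding.
4. Calculate log(spike-bead signal / empty-bead signal), which agrees well with independent testing. For titrated sets, background-subtracted area over a shared log-dilution range works too.
5. List the specimens from highest value to lowest.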